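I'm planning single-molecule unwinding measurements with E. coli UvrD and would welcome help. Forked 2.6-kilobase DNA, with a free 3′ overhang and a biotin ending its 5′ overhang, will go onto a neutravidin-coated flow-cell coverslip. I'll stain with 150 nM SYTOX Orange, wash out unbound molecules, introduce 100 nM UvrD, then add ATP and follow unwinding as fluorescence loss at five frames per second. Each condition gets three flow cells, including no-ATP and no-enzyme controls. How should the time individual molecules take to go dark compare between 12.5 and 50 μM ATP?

Consider where UvrD can load on your fork. It moves 3′ to 5′, so on the free 3′ overhang it heads into the duplex, as you intend. On the 5′ overhang, it heads straight for the biotin. Translocating helicases can push avidin-family proteins off biotin at the end of their track, and here that would release the whole DNA.

Release only has to be about as fast as unwinding to spoil the measurement, and I think that is likely. A single UvrD can translocate, and 100 nM enzyme gives repeated attempts at the anchor. Unwinding 2.6 kilobases needs several cooperating molecules with limited processivity, probably taking tens of seconds or longer at these ATP levels. Both routes require enzyme and ATP, so both controls would look clean.

Spots will probably go dark sooner at 50 μM than at 12.5 μM, by roughly two- to threefold if the rate follows an ATP Km near 50 μM. However, I expect many to vanish abruptly from full brightness, so those times would largely report anchor removal and could not be converted into unwinding rates. At five frames per second, you can distinguish that from unwinding, which should dim a spot over many frames. Move the biotin to a 3′ end, so that UvrD on that strand travels away from it, keep a free 3′ overhang for loading, and measure rates from gradual declines. A dye-labelled, 5′-biotinylated single strand would test for release directly.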